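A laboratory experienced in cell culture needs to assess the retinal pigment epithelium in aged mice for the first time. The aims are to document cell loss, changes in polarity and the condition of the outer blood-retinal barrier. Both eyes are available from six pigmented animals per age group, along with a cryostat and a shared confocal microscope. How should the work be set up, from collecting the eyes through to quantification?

Use one eye for an RPE flat mount and the other for cryosections, practising on spares first. Collect at a consistent time and mark the superior pole.

- For cell loss, fix in 4% PFA for an hour, remove the anterior segment and retina, and cut four petals. Stain ZO-1 and nuclei, then measure cell density and area centrally and peripherally. Count outlines, since many cells are binucleate.
- For polarity, fix similarly, sink in 30% sucrose, freeze and cut at 10 microns. Measure apical to basal ratios of ezrin and MCT3.
- For leakage, quantify outer retinal albumin on adjacent sections, remembering that retinal vessels can contribute.

Use far-red dyes and unstained controls because lipofuscin fluoresces, and expect melanin to dim basal signal. Analyse blind, with each mouse as one replicate.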